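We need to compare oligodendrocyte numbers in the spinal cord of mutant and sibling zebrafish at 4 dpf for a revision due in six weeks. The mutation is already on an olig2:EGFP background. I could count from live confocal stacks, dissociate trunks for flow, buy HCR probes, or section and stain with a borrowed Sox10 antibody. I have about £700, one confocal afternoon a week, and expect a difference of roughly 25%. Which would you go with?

I'd count from live confocal stacks and use the borrowed Sox10 antibody to confirm. Because olig2:EGFP also labels motor neurons and progenitors, flow won't give you oligodendrocyte numbers, but dorsally migrated cells are easy to count.

1. In week one, pilot the imaging and antibody. Mount larvae laterally in 1% low-melting agarose with about 0.016% tricaine, and image the full cord depth at 20x in 1 to 2 µm steps.
2. In weeks two to four, collect 15 to 20 larvae per genotype across three clutches, enough for a 25% difference if the standard deviation is around 20% of the mean. Mounting ten per dish beforehand saves confocal time.
3. Count dorsal cells blind over the same four or five somites, then genotype. Treat each larva as one replicate, and record body length to check for developmental delay.
4. Fix siblings in 4% PFA as you go. By week five, count Sox10/EGFP double positives in about ten 12 µm cryosections from each of six to eight larvae per genotype. This includes ventral cells, separating fewer cells from failed migration.

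Both counts include precursors, so report them as oligodendrocyte lineage cells. If the reviewer means differentiated oligodendrocytes, order HCR probes for myrf or plp1b now instead of sectioning. One set with amplifiers should fit your budget, and HCR is also the fallback if the antibody fails.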